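The amount of anything in a cell depends on how fast it arrives and how fast it goes.

Cultured fly cells take up fluorescent dextran with the surrounding fluid and start releasing it within minutes. The actin inhibitor Latrunculin A slows both movements, so after long labelling, treated cells look normal despite a large entry defect.

Brain immune cells fed insoluble tau protein can stain more faintly when given an antibody that promotes its clearance, probably because they digest it faster. In both cases, brightness misreports intake because removal has changed.

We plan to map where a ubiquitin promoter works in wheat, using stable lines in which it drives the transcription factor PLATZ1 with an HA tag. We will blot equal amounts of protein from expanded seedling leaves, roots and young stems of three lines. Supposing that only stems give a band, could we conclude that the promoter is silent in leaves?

This conclusion also reads supply from a standing amount. Wherever disposal differs between samples, one that makes plenty can appear to make none.

| System | Arrival | Removal | Reading |
|---|---|---|---|
| Fly cells | Fluid entry | Release | Fluorescence |
| Immune cells | Tau uptake | Digestion | Staining |
| Wheat | Synthesis | Probably the proteasome | HA band |

You could therefore call a working promoter silent. PLATZ1-HA can be undetectable in leaves rich in its transcript, yet accumulate where the native gene is most active, in shoot apices and early elongating stems.

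Judge the promoter by transgene RNA. To establish that each line makes protein, blot those stems, or apices with their nodes at the four-leaf stage, beside matching nontransgenic tissue. Then investigate the blank by treating living leaf protoplasts from the stable line with the proteasome inhibitor MG132 at 50 µM, or DMSO alone. Extract at zero, two and four hours. A band appearing only with MG132 would suggest that leaves make the protein and destroy it.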